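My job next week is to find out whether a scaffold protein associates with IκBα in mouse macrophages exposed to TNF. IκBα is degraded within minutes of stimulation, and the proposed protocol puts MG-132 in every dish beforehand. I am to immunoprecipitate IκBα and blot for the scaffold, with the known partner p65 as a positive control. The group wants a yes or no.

I couldn't defend a no on the strength of p65. In SV-589 human fibroblasts given sterols, this same proteasome inhibitor protects HMG CoA reductase and raises the yield of its partner Insig-1, while the yield of its partner UBIAD1 goes down. Should my scaffold act like UBIAD1, I could overlook it on a handsome blot.

I'll split the cells evenly, pretreat only half, stimulate both halves and collect them together, early enough to retain IκBα but late enough for binding. I'll probe inputs and precipitates for both proteins, with an IgG control. What counts is scaffold signal above background, since rescued IκBα alone would shrink a ratio. A repeatable fall with MG-132 means I stop using it. An equal or stronger band means it stays.

My benchmate asks, "Are you sure skipping the drug will help in macrophages?"

No. These are different cells and proteins, and I could be left with too little IκBα to judge. In that case I'll try more cells first. Both conditions go on the schedule.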